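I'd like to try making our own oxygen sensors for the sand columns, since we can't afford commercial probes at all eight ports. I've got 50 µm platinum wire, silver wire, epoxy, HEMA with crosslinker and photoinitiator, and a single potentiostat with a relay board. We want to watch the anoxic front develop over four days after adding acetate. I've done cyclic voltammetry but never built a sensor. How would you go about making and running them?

I'd make hydrogel-coated platinum discs and pulse them in turn. Solder the platinum to a lead, pot it in epoxy inside a 2 mm tube, cure fully and polish the end, finishing with 0.3 µm alumina. Make twelve and keep those with the cleanest voltammograms. Give each port its own silver wire, chloridised in bleach for 20 minutes, as a combined reference and counter, and keep the feed chloride constant, around 10 mM.

Coat the tips thinly with HEMA containing roughly 2% crosslinker and 1% photoinitiator, UV cure under nitrogen and soak overnight. Roughening the surrounding epoxy helps adhesion, and a slightly protruding sleeve stops sand scraping the gel.

Find the oxygen plateau by voltammetry, usually near -0.6 to -0.7 V. Start with five-second pulses once an hour, averaging the last second, and expect several nanoamps. Frequent pulsing can make the current creep up under thick layers of this gel, mimicking rising oxygen. Thin coats may differ, so if you need faster readings, first compare your interval with hourly pulsing for four days in aerated feed, three sensors each. Switch relays with the cell off and shield the leads.

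Calibrate in air- and nitrogen-sparged feed at column temperature, with identical timing, before and after the run. Log a day's baseline before adding acetate, ideally with a spare sensor in aerated feed to track drift. Keep sulfate low, since sulfide poisons both metals. If the coatings peel, hold dialysis membrane over the tips instead.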